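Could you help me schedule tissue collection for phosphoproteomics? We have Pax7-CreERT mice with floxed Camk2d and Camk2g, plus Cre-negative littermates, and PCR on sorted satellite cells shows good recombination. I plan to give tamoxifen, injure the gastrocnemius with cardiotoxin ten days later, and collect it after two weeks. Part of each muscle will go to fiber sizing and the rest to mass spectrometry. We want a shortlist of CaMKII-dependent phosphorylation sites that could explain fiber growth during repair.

Most people would trust the PCR and compare the groups after that one injury. Your shortlist, however, depends on the kinase being absent, and quiescent satellite cells can hold CaMKII for at least three months after its genes are deleted. Existing fibers also retain intact genes. Repair would begin with kinase available, so real substrates could look unchanged. A longer wait is unreliable. Use one round of regeneration to dilute the protein through cell division and rebuild the fibers with knockout nuclei, then sample a second round.

Put every genotype, including added Cre-only controls, through these steps.

1. Give tamoxifen for six consecutive days, then weekly until week 8. Pilot this if your mice start older than four weeks.
2. Inject cardiotoxin at week 8 and allow eight weeks of repair.
3. At week 16, isolate myoblasts from the injured muscles of a separate cohort and blot for CaMKII beside controls. If a band remains, look for unrecombined cells and fibroblast contamination before proceeding.
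4. In that cohort, also measure fiber size and count Pax7-positive cells to reveal deficits left by the first repair.
5. Once protein loss is confirmed, reinjure the same muscle in the remaining mice.
6. Collect 14 days later for mass spectrometry and whole-section fiber areas.

Make your instrument booking conditional on the blot. Six to eight mice per group is a starting point for a size reduction of roughly 10 to 15 percent, but the proteomics needs its own power estimate. Because both fibers and stem cells will carry the deletion, altered sites cannot be assigned specifically to stem cells.

The evidence for persistence is preliminary, and this schedule has not been directly tested against a single injury. You can check your own line by blotting freshly sorted satellite cells after tamoxifen.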